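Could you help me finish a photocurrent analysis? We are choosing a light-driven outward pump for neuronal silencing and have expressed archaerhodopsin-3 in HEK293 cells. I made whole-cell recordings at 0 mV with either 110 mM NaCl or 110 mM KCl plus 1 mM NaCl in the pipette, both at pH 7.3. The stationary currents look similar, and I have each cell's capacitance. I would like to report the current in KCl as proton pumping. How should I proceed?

A photocurrent records moving charge without identifying its carrier, so an ion swap is informative only if the pump ignores the replacement. That condition fails for the sodium pump KR2, which weakly carries potassium at around 100 mM. There you would need a potassium-free reference containing N-methyl-D-glucamine and the same residual sodium, and even a vanished O intermediate would not establish proton pumping.

Your protein, however, is archaerhodopsin-3, an established proton pump that transports neither sodium nor potassium. KCl is a suitable replacement, and your interpretation stands.

Subtract the dark holding current from each trace, average the plateau during illumination, and divide by capacitance. Compare the groups at equal light intensity, treating each cell as one observation. Report both mean current densities and their difference with a confidence interval, and describe them as outward proton currents.

Reports on sodium pump selectivity are mixed, so test potassium yourself if you later add such a pump to your shortlist. The present analysis needs no extra solution.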